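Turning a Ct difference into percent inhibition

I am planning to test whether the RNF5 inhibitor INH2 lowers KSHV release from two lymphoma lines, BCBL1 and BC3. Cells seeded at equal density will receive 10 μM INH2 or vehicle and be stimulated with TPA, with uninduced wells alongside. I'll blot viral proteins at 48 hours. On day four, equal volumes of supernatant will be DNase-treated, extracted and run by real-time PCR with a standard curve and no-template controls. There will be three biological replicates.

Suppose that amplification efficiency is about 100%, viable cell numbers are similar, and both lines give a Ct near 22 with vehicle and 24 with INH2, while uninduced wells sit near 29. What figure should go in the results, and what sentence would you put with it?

At 100% efficiency, each cycle represents a doubling, so a delay of two cycles means that the INH2 sample contains one quarter as much template as the vehicle sample. The reduction is 1 − 0.25, or 75%. Because equal volumes were extracted from cultures with similar viable cell numbers, neither sampling nor cell loss calls for a further correction.

One possible concern is background from spontaneous reactivation or from viral DNA that escapes DNase. The uninduced wells lie seven cycles behind the induced vehicle wells, at 1/128 of their signal, or about 0.8%. Subtracting this from both conditions gives (25 − 0.8)/(100 − 0.8), or 24.4% remaining, which is 75.6% inhibition. Background would need to be around ten times higher to move the answer by several percentage points. Induced cells could shed more free DNA than uninduced cells, but the DNase step addresses that, and nothing here suggests failed digestion.

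A second concern is the scope of the claim. DNase-resistant genomes are a reasonable measure of released particles, but they do not measure infectivity or distinguish reduced production from impaired exit. The 48-hour blots will help locate the effect. This limits the wording without altering the arithmetic.

The figure to report is therefore about 75% inhibition, or a fourfold reduction, with the final mean and interval for each line calculated from the replicate standard-curve values. A suitable sentence is: “In TPA-induced BCBL1 and BC3 cells, 10 μM INH2 reduced extracellular DNase-resistant KSHV DNA on day four by approximately 75% (fourfold) relative to vehicle, with similar viable cell numbers (three biological replicates per line).”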